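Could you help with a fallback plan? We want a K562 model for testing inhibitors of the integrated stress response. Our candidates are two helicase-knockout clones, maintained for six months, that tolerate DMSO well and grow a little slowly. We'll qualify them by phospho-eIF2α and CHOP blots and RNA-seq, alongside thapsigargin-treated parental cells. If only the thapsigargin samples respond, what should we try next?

You would be examining cells months into a perturbation, and effects often wane while their trigger remains. Even an integrated gene-silencing construct with a steady promoter loses force as cultures of the microbe Schizochytrium age. The mechanism is probably different, but your clones may have damped their response to helicase loss, and you could throw away a usable model.

Keep the clones and change the assay. Persistent, low-grade activation can be invisible on both blots and among ATF4 target transcripts, while thapsigargin establishes only that a surge is visible. ATF4 translation can still be raised, though the evidence is limited and the effect small. Use a red fluorescent reporter preceded by ATF4's upstream open reading frames, with GFP driven separately by the same promoter. Compare median red/GFP with parental cells by flow cytometry on four days. Accept the model if both clones run consistently high, and both ISRIB (500 nM, 24 hours) and helicase re-expression pull them toward parental levels.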